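Dear student,

Anyone reading a functional MRI map would assume that a blank region was inactive. Yet simultaneous EEG recording can dim part of the image, probably through its cables, and the software discards dim areas as non-brain. Real cortex is then never tested. An entry requirement based on ordinary cases can silently remove all the unusual ones.

I thought of that on reading your proposal.

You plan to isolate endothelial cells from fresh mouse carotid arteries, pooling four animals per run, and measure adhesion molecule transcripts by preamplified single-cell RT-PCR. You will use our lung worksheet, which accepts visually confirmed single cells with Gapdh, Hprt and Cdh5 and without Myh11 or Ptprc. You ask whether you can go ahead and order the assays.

You are taking a pass-or-fail test from the population it suits to one that may differ. If the new population normally sits just across the line, the test will reject it before anyone looks.

Your worksheet corresponds to the brain mask, and carotid endothelium possibly to the dimmed cortex. In the aorta, endothelial cells can all carry low Myh11, so demanding its absence can erase them. That rests on little data and is unexplained, and for the carotid I only suspect it. But you could lose most of your cells and describe the artery from a few odd survivors.

Before ordering, add Gpr116 and Eltd1 for endothelium, and Lgr6 and Mrgprf for smooth muscle. Include carotid muscle cells in the first run, and plot Myh11 in both groups before excluding anything. If only a few candidates are positive, at muscle strength, keep the worksheet. If nearly all are weakly positive, set a cutoff halfway between the median Cts, provided that lies in a clear gap, and keep the weaker cells. Check that they express the endothelial pair, with the muscle pair low or absent compared with your reference.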